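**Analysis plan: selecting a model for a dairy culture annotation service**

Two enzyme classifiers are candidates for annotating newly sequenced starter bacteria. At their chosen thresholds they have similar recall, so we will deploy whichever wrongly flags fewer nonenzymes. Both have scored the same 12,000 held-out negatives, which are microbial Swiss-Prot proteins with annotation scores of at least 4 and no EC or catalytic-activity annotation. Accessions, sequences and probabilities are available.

The choice will rest on graded negatives, because missing annotations do not demonstrate absence of catalysis. Each model's apparent error is (1 − c)f + cs, where c is the enzyme share among negatives, s is the fraction of those flagged, and f is the true false-positive rate. A model that finds more hidden enzymes could therefore lose unfairly.

1. **Collect evidence.** For all 12,000 proteins, we will retrieve names, families, EC numbers, reactions, catalytic Gene Ontology terms, qualifiers and cautions from the newest release. Obsolete entries will be traced through exact sequence matches to archived records where possible.

2. **Order the rules.** With predictions concealed, we will screen for inhibitors, pseudoenzymes and noncatalytic subunits before considering enzyme-like names.

3. **Assign grades.** An explicit EC, reaction or catalytic Gene Ontology annotation will define an enzyme. Name, family or tentative evidence will define a likely enzyme. A supported nonenzyme must have a recognized noncatalytic role and no catalytic evidence. Insufficient or conflicting records will be uncertain.

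4. **Review.** We will read a sample from every grade, refine the rules and freeze them.

5. **Compare.** For each model and grade, we will report the count, mean probability and fraction flagged. Enrichment in the two enzyme grades will suggest that labels contribute to apparent error. Test recall will not stand in for s, since training on similar mislabels can suppress detection.

6. **Decide.** We will compare rates among supported nonenzymes, then add the uncertain group, because supported cases may be easier. A model that is better on both will be deployed. If the rankings disagree, we will examine the uncertain proteins further before choosing. Overall rates will be reported as positive calls among proteins lacking enzyme annotation.

These grades involve no assays, and homology-based annotations may share either model's mistakes. The contribution of mislabeling will be estimated from this dataset alone.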